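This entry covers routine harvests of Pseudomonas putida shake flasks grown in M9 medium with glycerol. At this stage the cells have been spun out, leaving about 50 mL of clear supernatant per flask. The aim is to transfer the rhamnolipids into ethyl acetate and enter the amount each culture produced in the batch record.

Rhamnolipid can leave the water almost completely while much of it never reaches the solvent, apparently lodging in a layer between them.

1. Reserve some supernatant, because recovery needs a baseline.
2. Set pH 3.0 with HCl, reversing overshoot with NaOH, since both excessive and insufficient acid thicken that layer.
3. Extract, centrifuge and assay the solvent and reserve by HPLC, because depleted water cannot prove success.
4. Divide organic mass by starting mass, each being concentration times measured volume.
5. If this recovery is poor, test neighbouring pH values, as the optimum is approximate.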